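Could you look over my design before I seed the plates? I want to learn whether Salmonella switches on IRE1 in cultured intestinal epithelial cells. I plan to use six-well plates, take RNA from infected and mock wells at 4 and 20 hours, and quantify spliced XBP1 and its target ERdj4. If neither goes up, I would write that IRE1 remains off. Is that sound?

Measuring XBP1 splicing is standard, but a negative result cannot support that sentence. Epithelial cells carrying Salmonella can have phosphorylated IRE1 that signals to JNK with no gain in splicing. ERdj4 lies downstream of XBP1, so it shares the blind spot. This pattern is not consistent between laboratories, so test for it in your intestinal line as follows.

1. Most importantly, add protein samples beginning at 1 hour. Blot them with antibodies to phospho-IRE1 (Abcam ab48187) and total IRE1 (Cell Signaling 3294), both diluted 1:1000.
2. Extend the series to roughly 1, 4, 8 and 20 hours, with matched mocks, and perform it three separate times. Assess splicing and the phospho/total ratio independently. Confirm that the assays respond to 6 hours of 2 µg/ml tunicamycin.
3. Where phosphorylation alone increases, silence IRE1 with 5 nM pooled or 50 nM single siRNAs, 48 hours ahead of infection. Check that the band weakens and whether JNK phosphorylation or E2F1 loss is blunted. The band by itself proves neither signalling nor RNA cleavage.
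4. Inhibit the kinase with 0.5 µM KIRA6, from 24 hours before infection until harvest. In parallel, inhibit the RNase with 4µ8C, at 50 µM for the preceding hour and 25 µM thereafter. Silencing and KIRA6 can expose a requirement for IRE1 in E2F1 loss that 4µ8C misses. Because KIRA6 lowers infection too, interpret it beside the siRNA data.
5. If you want to pursue the cause, probe for RTCB, which rejoins cut XBP1 (Proteintech 19809-1-AP, 1:1000). Its loss is only a candidate explanation until you see both a decrease and recovery of splicing when it is restored.

When both measures increase, carry on with splicing for those conditions. When only phosphorylation increases, describe it and any IRE1-dependent outputs apart from splicing. When both are unchanged with good controls, report no detectable activation. If flat RNA data are all you have, call IRE1's status undetermined.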